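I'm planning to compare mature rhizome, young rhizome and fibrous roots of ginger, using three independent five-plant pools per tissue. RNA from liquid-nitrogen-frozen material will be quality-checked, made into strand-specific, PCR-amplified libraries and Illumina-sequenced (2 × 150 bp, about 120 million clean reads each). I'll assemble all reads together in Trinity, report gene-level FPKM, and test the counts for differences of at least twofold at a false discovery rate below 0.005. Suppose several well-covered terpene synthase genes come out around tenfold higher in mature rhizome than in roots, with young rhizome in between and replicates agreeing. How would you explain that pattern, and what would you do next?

A ginger cell experiences lifting, washing and cutting as wounding and water loss. Jasmonate signalling starts within minutes and can induce terpene synthases, but large increases in these transcripts generally take an hour or more. Once the tissue is in liquid nitrogen, transcription and decay stop. Handling would explain the pattern only if mature rhizome consistently waited much longer than the other tissues, which is unlikely with ordinary prompt freezing.

After extraction, each transcript undergoes fragmentation, copying and PCR. These steps favour some sequences, but a given sequence meets much the same bias whichever tissue supplied it, so the effect largely cancels. Residual distortion is usually well below twofold, whereas this result would need a tenfold, tissue-specific bias repeated across independent pools. Good coverage and checked RNA make that implausible.

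The resulting reads then meet one shared assembly. Trinity may merge similar terpene synthase paralogues or split one gene into fragments, which can blur which family member is responsible. It is unlikely to create the same ordered gradient in several well-covered genes. Testing normalised counts also limits the composition effects that can shift FPKM.

The likeliest explanation is therefore that these transcripts really are more abundant in mature rhizome, consistent with its role in making and storing essential oil and with terpene production increasing as it develops. This could reflect more oil cells, higher expression per cell or both. The next steps are to confirm full-length sequences, check the leading genes by paralogue-specific RT-qPCR on fresh samples with stable reference genes, and profile terpenes in matching tissues by GC-MS. Candidates that track particular compounds should then be expressed in E. coli or yeast and assayed with geranyl and farnesyl diphosphate, since sequence alone predicts their products poorly. In situ hybridisation would show which cells express them.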